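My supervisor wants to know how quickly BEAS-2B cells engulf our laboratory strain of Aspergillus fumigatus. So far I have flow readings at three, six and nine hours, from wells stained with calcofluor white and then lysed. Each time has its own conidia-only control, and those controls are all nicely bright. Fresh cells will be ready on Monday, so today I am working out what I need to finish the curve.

I must score each conidium by where it sits in a confocal z-stack, against a labeled host membrane. My bright controls only show how conidia stain without cells. Epithelial cells can suppress conidial metabolism without engulfment, and those external conidia may stain poorly. Stalled germination is the likely reason, though that is unproven. Most could look internalized when hardly any are, and a correction based on my controls would carry the same error.

On Monday I will prelabel the conidia and hold serum constant. At each time I will fix, add fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes, and image the cells from top to bottom. A conidium is internal only if side views show it completely within the boundary.

I need 100–200 cell-associated conidia per well, from triplicate wells in three independent experiments. I will plot 100 × internal / (internal + surface-bound), with macrophages as my positive control. Flow becomes usable only if it shows separate populations and matches the stacks, including before appreciable uptake begins.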